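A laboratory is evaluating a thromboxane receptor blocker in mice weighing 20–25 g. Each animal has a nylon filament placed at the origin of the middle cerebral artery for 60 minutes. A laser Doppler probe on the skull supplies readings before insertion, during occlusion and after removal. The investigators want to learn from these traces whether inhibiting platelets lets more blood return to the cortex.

Start from the measurement. Doppler units are arbitrary, so define flow as F = 100 × signal / preocclusion baseline. If controls recover to R, the room for improvement is roughly 100 − R.

Two things can obstruct the artery: the filament and any thrombus it provokes. Withdrawal removes the first in every mouse, and a platelet inhibitor targets the second. Because bare nylon acts chiefly as a plug, R can exceed 80, leaving even an excellent drug fewer than 20 points to gain.

It follows that the filament must provoke thrombosis that persists after removal. Collagen binds and activates platelets, which makes it the natural coating. With R near 35, the available room grows about fourfold. The procedure follows from this reasoning.

1. Heat and solvents may damage collagen, so first cut 6-0 nylon to about 20 mm, heat-blunt it, mark it and disinfect it.
2. Dip the insertion end repeatedly in 1 mg/ml fibrillar collagen made for aggregometry, then air-dry. Gelatin and soluble collagen may not work equally well.
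3. No dip count is established, so calibrate on a microbalance to about 5 µg each, using load = dry mass gained / filament count. Then fix the routine.
4. Recheck tip diameter, store the filaments dry and avoid heparin.
5. Pilot against diameter-matched bare filaments under vehicle. Require F below 20, withdraw at 60 minutes and record for 60 more. Check collagen activity and load if recovery is nearly complete, and reduce the load if mortality is excessive.
6. Size the drug study from the pilot variance. Exclude perforations and failed occlusions, but never low reflow alone, since that is the outcome.
7. Check any flow gain against swelling-corrected infarct volume and neurological scores at 48 hours.

The pilot matters because the supporting evidence is preliminary, and the cerebral thrombi are inferred rather than directly demonstrated.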